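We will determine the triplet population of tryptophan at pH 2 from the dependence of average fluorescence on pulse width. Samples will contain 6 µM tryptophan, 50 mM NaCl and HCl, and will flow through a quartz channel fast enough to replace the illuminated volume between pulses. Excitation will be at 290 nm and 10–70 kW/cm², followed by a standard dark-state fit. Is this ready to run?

Accumulated bleaching is the obvious concern in the ultraviolet, but your flow takes care of it. My concern is that the emitter sits near a pKa, with little in solution to ferry protons. If light displaces a slowly restored balance between species that emit differently, brightness changes for reasons unrelated to any dark state, and the fit cannot tell.

Tryptophan in unbuffered acid gains fluorescence between about 0.5 and 10 µs, probably because excitation shifts it towards the brighter zwitterion. Sodium chloride offers no sites for proton exchange, so I would not count on it to help. The gain overlaps the triplet's decay and can outweigh it, leaving you to report a small or absent triplet population.

The proposal therefore needs one change. Include 40 mM HEPES, or 9.53 g per litre of reservoir, adjusting to pH 2 with HCl before final dilution. It is an odd choice at this pH, but it makes the rise negligible, evidently by letting protons equilibrate much faster than the triplet. Before collecting data, step from 0 to 40 mM at 70 kW/cm², and proceed once the highest concentrations give matching curves with no rise.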